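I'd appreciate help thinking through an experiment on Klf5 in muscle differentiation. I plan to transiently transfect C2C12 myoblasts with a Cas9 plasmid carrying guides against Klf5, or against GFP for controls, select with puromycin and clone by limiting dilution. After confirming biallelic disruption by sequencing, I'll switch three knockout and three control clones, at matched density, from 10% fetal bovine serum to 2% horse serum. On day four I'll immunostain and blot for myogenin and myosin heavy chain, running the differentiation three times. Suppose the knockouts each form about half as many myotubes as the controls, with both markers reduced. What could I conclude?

C2C12 subclones vary in their ability to differentiate, so unlucky picking could mimic a defect. However, the controls undergo the same selection and cloning. If roughly one clone in four differentiates poorly, the chance of drawing three poor knockouts and three normal controls is below 1%, provided the clones are independent, which distinct indels would confirm.

Off-target cutting would have to disable a relevant gene in all three knockouts. Even at a generous rough rate of 10% per clone, that is about one in a thousand. A shared guide with a highly efficient off-target site is the exception, but this is unlikely with well-chosen guides and transient Cas9.

Slower growth could also reduce fusion by leaving cells sparse. Matching density at the switch largely removes this, since cells withdraw from the cycle within roughly a day. Myogenin rises over one to two days and myosin heavy chain over two to four, so day four suits both readouts.

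The result would support the conclusion that Klf5 is needed for efficient C2C12 differentiation. Reduced myogenin and myosin heavy chain point to an impaired differentiation programme, beyond fusion alone. It would not distinguish a delay from a lasting deficit or show direct regulation of either gene. Re-expressing Klf5 would strengthen an already reasonable conclusion.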